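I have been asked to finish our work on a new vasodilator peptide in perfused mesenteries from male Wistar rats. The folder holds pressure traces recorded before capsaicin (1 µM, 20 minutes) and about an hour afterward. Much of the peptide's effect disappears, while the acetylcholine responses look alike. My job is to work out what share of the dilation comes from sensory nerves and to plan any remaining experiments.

My first thought was to call the lost share neural, since acetylcholine still works. That is wrong. Capsaicin releases calcitonin gene-related peptide (CGRP), which opens endothelial pannexin-1 channels and can almost eliminate stimulated nitric oxide (NO) production in an hour. Prostanoids step in and hyperpolarization continues, so acetylcholine would look fine even if our peptide had lost its whole NO component. Washing longer may not help, because NO synthase expression drops by three hours.

Above all, I need to see NO on its own. I will run 10 µM indomethacin for 15 minutes and keep it on, contract with 70 mM KCl swapped for equimolar sodium, and give 100 nM acetylcholine for one minute. Potassium removes hyperpolarization, but without indomethacin the prostanoids would still fool me. I will test before capsaicin and at the peptide's dosing time, with time-matched vehicle controls, using companion beds because potassium stimulates nerves.

Next comes the NO donor SNAP, 300 nM for two minutes. If it works while acetylcholine falters, the deficit is endothelial, and I will keep those beds and report it.

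Then I will test the peptide on phenylephrine tone with and without 100 µM nitro-L-arginine, given for at least 45 minutes. Indomethacin stays in, since blockade past an hour also recruits prostanoids. With both inhibitors and matched tone, I will calculate percentage relaxation after vehicle minus that after capsaicin. A remaining gap supports nerves. No gap means NO loss could explain our traces, although nerves and NO might act in series.

For evidence without capsaicin, I will try the peptide with the antagonist CGRP(8–37) at 300 nM. My fallback is testing seven days after applying 10% phenol to the superior mesenteric artery, with shams, confirming that capsaicin dilation is gone and CGRP dilation survives. Phenol injures sympathetic nerves too.

This mechanism rests on one laboratory's work, so our own checks matter. Until they are done, I will write "capsaicin-sensitive, mediated by sensory nerves or endothelial NO."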